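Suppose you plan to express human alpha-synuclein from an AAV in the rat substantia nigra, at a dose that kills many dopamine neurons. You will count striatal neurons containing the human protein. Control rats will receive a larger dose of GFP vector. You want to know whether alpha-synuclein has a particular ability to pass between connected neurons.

When AAV-delivered P301L tau destroys the mouse lateral perforant pathway, even a harmless co-injected reporter appears in target neurons.

**Why might that happen?** Vector probably escapes dying terminals, though neurons could also absorb leaked protein.

**Would a GFP-negative striatum in these controls establish transfer?** No. At any dose, healthy axons cannot test what dying ones release.

**What should you do in rats?** Compare GFP plus synuclein vector with GFP plus harmless vector, matching doses, capsid, promoter and timing. If GFP appears in striatal neurons, do not count synuclein-positive cells as specific propagation.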